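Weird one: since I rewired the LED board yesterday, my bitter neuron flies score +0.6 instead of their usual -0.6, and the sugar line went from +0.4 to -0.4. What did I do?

You almost certainly swapped the two quadrant pairs, so the software scores the lit pair as dark. Both scores kept their size and changed sign, which says the flies are behaving normally.

With the arena empty, command everything off, then turn on each quadrant or pair in turn. Compare what lights up with what the analysis thinks is lit.

1. If off is dark but the wrong pair lights, the channels are crossed. Swap the leads back or change the pin assignments, but not both.
2. If off lights everything, the control logic is inverted, as happens with an active-low driver input. Restore the original wiring or invert the output in the code.
3. If the LEDs are right, check whether the board or camera went back rotated by 90 degrees, which exchanges the diagonals. Put a scrap of paper in one quadrant to locate it in the image, then realign or redraw the scoring regions.

For crossed channels or rotation, you can keep the runs since yesterday by rescoring with the correct map and noting the change. With inverted logic I'd repeat them, because the flies were also lit during baseline and rest periods.

Run one bitter group afterwards to confirm it is back near -0.6, and label the connectors. A small infrared indicator LED wired to each pair, in view of the camera, will record the true pattern in every video.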